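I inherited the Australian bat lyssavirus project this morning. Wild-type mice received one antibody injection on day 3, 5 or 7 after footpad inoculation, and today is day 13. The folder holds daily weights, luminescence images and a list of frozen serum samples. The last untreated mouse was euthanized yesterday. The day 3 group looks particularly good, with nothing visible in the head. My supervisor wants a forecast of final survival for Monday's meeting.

Before anything else, I need to extend follow-up to several months and keep my forecast cautious. These mice would look equally well today whether they were protected or merely getting sick later. The day 3 group is only ten days past dosing, and rebound can come at two to three weeks. Even wild-type animals can die beyond two months.

I'll reopen the images to look at the feet, where virus could still be replicating, and schedule continuing foot, spine and brain scans. Rising brain signal will be my warning.

The sera should give me a half-life, and 0.5^(days since dosing/half-life) will give the fraction left. Having half left wouldn't reassure me.

I expect earlier treatment to do best. The case for the opposite is weak, but labs don't all agree, so I'll check each group's long-term outcome separately.

I'll also request treated mice without adaptive immunity, to compare rebound timing, and an equally neutralizing Fc-disabled antibody, to test effector dependence. Apparent cures will need quantitative RT-PCR. On Monday I'll say that final survival could be far below today's.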